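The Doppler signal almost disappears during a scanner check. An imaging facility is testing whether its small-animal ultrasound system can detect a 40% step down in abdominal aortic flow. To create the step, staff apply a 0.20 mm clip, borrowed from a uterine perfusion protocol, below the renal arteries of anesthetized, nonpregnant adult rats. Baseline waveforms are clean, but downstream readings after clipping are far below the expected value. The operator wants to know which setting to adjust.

These readings arise from blood passing through a narrow slit, whose resistance climbs sharply as it closes. In pregnant rats, the customary 0.20–0.23 mm slit stops roughly 85% or more of aortic flow straight away. The familiar 40% label does not apply to that measurement, so the scanner may be correctly showing a nearly blocked vessel. Tuning it to read the expected value would introduce an error.

Establish the reference step independently:

1. Substitute a 0.43 mm clip, and have 0.38 and 0.48 mm versions ready. This is a tentative size from pregnant rats and may not transfer exactly.
2. Mount a transit-time probe between the clip site and the iliac bifurcation.
3. Keep anesthesia level while logging ten unclipped minutes and five clipped minutes.
4. Find each rat's percentage decrease from 100 × (1 − clipped mean / unclipped mean).
5. Enlarge the opening a little if the decrease overshoots 40%, or reduce it a little if it undershoots.

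Judge the scanner against the measured decrease, and investigate its settings if the two still disagree.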